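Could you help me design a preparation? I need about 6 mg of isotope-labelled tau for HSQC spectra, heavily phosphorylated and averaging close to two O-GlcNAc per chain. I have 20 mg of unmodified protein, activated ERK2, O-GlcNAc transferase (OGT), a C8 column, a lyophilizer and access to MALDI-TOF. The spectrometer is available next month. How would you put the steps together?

OGT leaves the job incomplete, so you will have to select its best products, and your other reaction also generates a mixture. Selection by a subtle property works best while everything else about the molecules is uniform. Each additional source of variety can broaden the peak until that property no longer decides where a molecule emerges.

For you, the subtle property is the sugar's effect on retention, and the variety comes from ERK2. Unphosphorylated tau can be enriched for O-GlcNAc on C8, but phosphorylated tau shows no detectable enrichment, probably because of this broadening. Using the kinase early would leave you stuck with whatever occupancy OGT delivers.

So glycosylate, enrich and recycle, and phosphorylate last. Although heavy phosphorylation improves glycosylation, the gain is only about 1.4-fold, and ERK2 installs about 17–19 phosphates either way.

Incubate 0.8 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C for three days. Heat at 75°C for 15 minutes, spin, and run 20–40% acetonitrile in 0.1% TFA over 25 minutes. Measure narrow fractions, counting 203 Da per sugar. Dry the poor ones, desalt into ammonium bicarbonate, dry again and repeat. Expect 6–7 mg altogether. Desalt this and treat it at 100 µM with ERK2 and Mg-ATP for five hours at 37°C.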